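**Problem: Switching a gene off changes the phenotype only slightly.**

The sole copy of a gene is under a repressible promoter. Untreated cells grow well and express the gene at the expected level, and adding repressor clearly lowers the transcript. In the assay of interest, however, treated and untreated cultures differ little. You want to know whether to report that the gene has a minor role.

**Possible cause:** The untreated control may itself be partly mutant. It lacks native regulation and, in a diploid, one allele. This can leave little function for the repressor to remove, despite healthy growth and expression.

**Test:** Run the assay itself on the wild-type parent, the conditional strain and an add-back carrying the gene with its own promoter and terminator. Include independent cultures of each, with and without repressor. Express both conditional values as fractions of wild type under the same treatment. The untreated fraction is the baseline effect, and the treated fraction is the total effect.

**Action:** If the baseline is abnormal and the add-back corrects it, report that the gene affects the phenotype, giving both fractions. If rescue fails, check the add-back and consider a construct effect or an unrelated mutation. If the baseline's confidence interval rules out a meaningful difference from 1, your first comparison stands, although a null could be more severe. Verify the outcome in a second transformant. In a diploid, include the heterozygous deletion if you need to distinguish copy number from regulation.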